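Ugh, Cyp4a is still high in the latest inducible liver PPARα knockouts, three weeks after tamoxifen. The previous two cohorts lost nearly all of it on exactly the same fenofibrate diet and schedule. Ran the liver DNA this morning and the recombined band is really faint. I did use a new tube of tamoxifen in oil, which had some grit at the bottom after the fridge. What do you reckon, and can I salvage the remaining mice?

They were probably underdosed. The grit was likely precipitated tamoxifen, and the faint band fits poor recombination. The remaining mice should be salvageable.

1. Make fresh tamoxifen at 20 mg/mL in corn oil, shaking at 37 °C in the dark until fully dissolved. Check for crystals before every dose.
2. If your animal protocol allows, repeat the course, typically 75 mg/kg daily for five days, including controls. Ideally pause fenofibrate, then restart on your usual schedule.
3. Check liver recombination and Cyp4a in one or two mice before collecting the rest, alongside an earlier successful sample. If the band stays faint, regenotype for Cre and the floxed allele.

Analyse this cohort separately, since they had extra tamoxifen and saw fenofibrate with PPARα intact.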